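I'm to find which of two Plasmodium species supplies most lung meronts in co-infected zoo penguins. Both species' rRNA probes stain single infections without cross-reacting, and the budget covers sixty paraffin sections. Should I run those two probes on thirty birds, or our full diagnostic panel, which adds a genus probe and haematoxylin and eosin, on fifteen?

With the first option, my total is just whatever two separate detectors find. When members of a mixture are recognised unequally, the missed ones leave the denominator and the others' shares swell. People mapping transposons in plants see very different read counts even from the two ends of one insertion, probably because local sequence affects recovery.

My detectors are the probes, and a weak one would make its rival look dominant. They can pass both controls yet miss meronts in mixed infections, inconsistently from bird to bird.

So I'll run the full panel, on fourteen birds to leave four sections for genus repeats, cutting each bird's genus section between its species sections. In matching regions I'll count species densities A and B and genus density G. If A + B falls short by more than repeat genus sections vary, I'll report A/G, B/G and the remainder as unassigned.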